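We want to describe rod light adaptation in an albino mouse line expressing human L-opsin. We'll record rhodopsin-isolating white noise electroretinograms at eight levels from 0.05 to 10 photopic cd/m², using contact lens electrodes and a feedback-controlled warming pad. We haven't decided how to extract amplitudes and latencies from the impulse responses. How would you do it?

Cooling during a long series would ordinarily threaten your latencies, but the regulated pad covers that.

The harder problem is following named waves through a range in which the underlying circuitry changes. Any extraction method built around one shape will keep returning values after another shape has replaced it.

In L-opsin mice, the rhodopsin response at about 2.5 to 10 cd/m² can become a sign-reversed likeness of the cone response, nearly equal in size. Its negative lobe near 40 ms would give you a spuriously strong, late rod trough. The evidence across labs is mixed, and albino eyes admit more light, so I can only suspect it in your line, possibly at lower luminances.

Make classification your first step, at all eight levels. Collect duplicate rhodopsin-isolating and L-opsin-isolating records at matched chromaticity, and process a steady-background record identically to gauge noise. Calculate signed correlations between each rhodopsin trace and two templates: your dimmest clear rod response, and the negated L-opsin response at the same level. Display inverted levels on their own. For the rod-shaped remainder, take the first 6 ms as baseline, and measure troughs from baseline, the peak from the first trough, and latencies from zero lag.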